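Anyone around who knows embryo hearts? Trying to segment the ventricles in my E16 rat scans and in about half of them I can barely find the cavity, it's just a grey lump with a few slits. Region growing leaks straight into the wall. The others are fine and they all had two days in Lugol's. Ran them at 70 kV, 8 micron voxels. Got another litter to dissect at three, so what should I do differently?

My bet is trapped blood, which takes up iodine and can look just like myocardium. The other likely cause is hearts fixed while contracted, and you can tackle both at three.

Dissect into warm PBS at 37°C, with about 10 units/ml heparin if you have it. Cut the umbilical vessels and let each embryo bleed for five to ten minutes with gentle rocking, recutting if they clot. Avoid ice at this point, because you want the heart pumping. Then transfer to PBS with about 50 mM KCl for a few minutes to arrest it relaxed, and fix as usual, keeping within your approved killing procedure. Leave the staining and scan settings alone, since they work for the other half.

To tell the causes apart, compare a good and a bad scan. Normal-sized ventricles, with similar material filling the atria and great vessels, suggest blood. Small ventricles with thick walls suggest contraction. If the whole centre of the embryo is dim, it's understained, so give it another day or two in fresh Lugol's.

For the existing scans, try a light median filter and seed both wall and cavity, or paint every fifth slice and interpolate. Where there's no visible boundary, measure the whole ventricle instead. Record today's change, as relaxed hearts won't have cavity volumes comparable with your earlier litters.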